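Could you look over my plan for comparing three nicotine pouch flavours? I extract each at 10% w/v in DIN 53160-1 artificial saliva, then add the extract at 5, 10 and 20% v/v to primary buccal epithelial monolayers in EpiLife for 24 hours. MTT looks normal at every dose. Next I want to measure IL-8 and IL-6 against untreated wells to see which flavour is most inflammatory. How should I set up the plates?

First measure what the saliva does with no pouch in it. Run blank saliva at 1, 2.5, 5, 10 and 20% against medium alone for 24 hours, and read both cytokines. Although your recipe contains no protein, 5–20% can raise IL-8 dose-dependently in these cells, by up to roughly 15-fold, while MTT stays normal. Your present design could therefore give a convincing dose response for an inactive flavour.

Then proceed as follows.

1. Assay the pilot supernatants neat, 1:5 and 1:25. Set ELISA dilutions by condition, leaving room for at least 15-fold more IL-8 in blanks.
2. Divide each blank by the medium control. Choose the highest percentage at which both cytokines stay within a tolerance set beforehand from control variability. Even 5% may fail.
3. If nothing passes, extract in culture medium or change the model. Full-thickness oral tissue with complete saliva, containing mucin and enzymes, is preferable where feasible because it is more physiological and tends not to show this IL-8 rise. Its IL-6 can fall, so test 20–100% saliva apically against buffer, and include air-exposed tissues because liquid itself alters responses. Simply switching recipes will not rescue a monolayer, since complete saliva also raises its IL-8.
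4. If you strengthen the extract to offset a lower percentage, measure its contents. Tripling the pouch loading may deliver less than triple the nicotine.
5. Top up every dose with blank saliva to the same total percentage. Calculate the product effect as extract divided by matched blank, and report absolute concentrations and the vehicle effect alongside it.
6. Confirm that a known inflammatory stimulus still gives a clear response in that vehicle, and repeat with other donors.

The evidence for these magnitudes is thin, and tissue sensitivity to products needs checking. The cause is also unknown, so adjusting calcium or osmolality is an unproven remedy.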